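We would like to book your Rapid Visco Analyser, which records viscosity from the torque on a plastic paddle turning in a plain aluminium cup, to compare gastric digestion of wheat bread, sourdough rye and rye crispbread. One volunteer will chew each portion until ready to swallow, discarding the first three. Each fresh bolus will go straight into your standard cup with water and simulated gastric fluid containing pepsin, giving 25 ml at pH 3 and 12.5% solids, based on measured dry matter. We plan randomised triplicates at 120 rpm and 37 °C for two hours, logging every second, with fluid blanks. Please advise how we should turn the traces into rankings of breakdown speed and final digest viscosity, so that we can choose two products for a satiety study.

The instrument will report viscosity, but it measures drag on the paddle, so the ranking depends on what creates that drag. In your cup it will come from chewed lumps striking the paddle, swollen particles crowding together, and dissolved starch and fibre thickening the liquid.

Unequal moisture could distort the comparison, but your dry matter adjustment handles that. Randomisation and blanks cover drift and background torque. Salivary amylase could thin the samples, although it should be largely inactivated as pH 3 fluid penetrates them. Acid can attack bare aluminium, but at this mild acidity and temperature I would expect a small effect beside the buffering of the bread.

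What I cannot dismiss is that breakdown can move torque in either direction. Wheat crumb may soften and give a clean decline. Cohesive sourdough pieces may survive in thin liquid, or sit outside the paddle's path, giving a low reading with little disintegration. But what would make any of them come apart in this cup? Food that is ready to swallow has been bound into one mass by saliva. To tear it, the paddle must push one part while something holds another back. Thin fluid offers little resistance and a smooth wall offers little grip, so I expect the bolus to travel round with the paddle. The trace would then represent the digest poorly, and sieving afterwards would only measure the result of poor mixing. Homogenising first would erase the breakdown you want to rank.

The lump needs something stationary to break against. Please book, but let us keep the standard paddle and fix three thin plastic baffles vertically to the wall, evenly spaced and leaving about 1 mm of clearance. We should confirm that they stay attached and clear the paddle in warm acid, then look inside during one pilot run per product to see that nothing is still riding round.

Then run your triplicates and keep the traces unsmoothed. Fragments catching at the baffles should produce spikes, so the time at which these cease gives a rough ranking of breakdown speed. Rank viscosity by the final baseline, treating it as comparative because the geometry has changed, and take forward the two products that contrast most.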